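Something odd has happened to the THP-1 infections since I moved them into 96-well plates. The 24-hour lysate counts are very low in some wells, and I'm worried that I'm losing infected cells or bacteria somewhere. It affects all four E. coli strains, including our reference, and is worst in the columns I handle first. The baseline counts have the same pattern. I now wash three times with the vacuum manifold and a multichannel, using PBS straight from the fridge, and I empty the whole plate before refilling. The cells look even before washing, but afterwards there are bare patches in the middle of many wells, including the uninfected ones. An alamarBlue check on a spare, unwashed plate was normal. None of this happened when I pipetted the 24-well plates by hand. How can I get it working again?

You're almost certainly washing the cells off. Bare patches in uninfected wells, a normal unwashed plate and low baseline counts all point to handling.

The likely contributors, in order, are these:

1. The manifold or dispensing jet is stripping the well centres. Aspirate by multichannel from the edge, leaving about 30 µl, and dispense slowly down the wall.
2. The wells are drying while empty, which explains why the first columns suffer most. Empty and refill one column at a time.
3. Cold PBS loosens THP-1 cells, especially without calcium and magnesium. Use medium or PBS containing both, warmed to 37°C.

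Before another infection, take a spare uninfected plate and compare your current wash, the gentle warm wash and no wash, then stain with crystal violet. Work from the opposite side this time, since damage that follows the handling order implicates drying. Aim to retain about 90% of the unwashed signal, evenly across the plate.

Residual liquid makes each wash less efficient, so plate the final wash in your next infection to check for carryover, and spread the strains across columns. If cells still lift, try poly-D-lysine coating and check that your PMA treatment and seeding density per area match the old format. Your 24-well method remains the fallback. I'd repeat the affected experiments, because normalising to baseline won't correct uneven cell loss.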